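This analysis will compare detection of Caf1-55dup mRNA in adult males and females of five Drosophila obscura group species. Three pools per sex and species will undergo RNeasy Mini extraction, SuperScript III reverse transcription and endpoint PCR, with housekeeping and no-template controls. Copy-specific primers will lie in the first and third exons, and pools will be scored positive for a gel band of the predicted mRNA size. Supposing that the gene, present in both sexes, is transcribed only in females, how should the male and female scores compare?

Since males carry the gene too, the first thing to consider is genomic DNA. RNeasy preparations without DNase usually retain enough for endpoint PCR to detect. However, your primers span two introns. Even short Drosophila introns are roughly 60 bases each, so a genomic product should be at least about 120 bases longer than the spliced one. A suitable agarose gel resolves that easily, and you are scoring by size. Contamination would mislead you only if a species had lost both introns or carried an intronless copy, and nothing here suggests either.

The other possibility is amplification of the parental Caf1-55 transcript, which males should express. That would require both copy-specific primers to misprime well enough to give a visible band, which is unlikely if their 3′ ends discriminate between the copies in each species.

You should therefore see the predicted mRNA band in the female pools and none in the male pools, ideally three of three versus none of three in each species, with housekeeping bands in both sexes. Males, and perhaps females, may show a larger genomic band, which does not count as positive. Running genomic DNA alongside will make it easy to recognise.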